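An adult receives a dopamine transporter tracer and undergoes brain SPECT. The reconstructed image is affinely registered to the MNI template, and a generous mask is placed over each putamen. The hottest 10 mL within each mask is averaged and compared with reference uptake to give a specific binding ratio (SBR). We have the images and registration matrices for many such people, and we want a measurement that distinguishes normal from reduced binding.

Start with what registration does to anatomy. Let V be intracranial volume and A the affine map from native millimeters to template millimeters. This map multiplies every volume by DET = |det(A[:3,:3])|. Since all heads finish at about the same size, DET is proportional to 1/V.

Striata do not keep pace with the skull. Their native volume grows roughly as V^0.4, which is proportional to DET^(−0.4). Their registered volume therefore goes as DET × DET^(−0.4) = DET^0.6.

A small head thus arrives in the template with oversized striata. A fixed 10 mL captures only their brightest core, inflating SBR and possibly concealing disease. In a large head, the same volume includes dimmer surroundings. To sample the same fraction in everyone, the voxel count must also grow as DET^0.6. The procedure follows from this.

1. Compute DET after removing voxel-size scaling and inverting any matrix stored as template-to-native. Smaller heads must give larger values. For MNI, expect about 1.4, with a range of roughly 0.9 to 2.0.
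2. For each side, set N = round((10,000 mm³ / voxel volume) × DET^0.6). On a 2 mm grid, this is round(1250 × DET^0.6). Each mask must comfortably exceed the largest N.
3. Calculate SBR = (mean of the N hottest voxels / reference uptake) − 1, and classify by the lower side.
4. Derive new normal limits, since normal values will fall by about a tenth.
5. Regress normal SBR on DET before and after the change. The positive correlation should weaken, while the normal distribution narrows and separates better from reduced scans.

Expect some correlation to remain. The exponent comes from whole-striatum MRI in older adults and may undercorrect the putamen. Validation across cameras and reference regions is thin, which makes step 5 necessary. The derivation does not carry over directly to nonlinear registration, native-space analysis, or tight anatomical masks.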